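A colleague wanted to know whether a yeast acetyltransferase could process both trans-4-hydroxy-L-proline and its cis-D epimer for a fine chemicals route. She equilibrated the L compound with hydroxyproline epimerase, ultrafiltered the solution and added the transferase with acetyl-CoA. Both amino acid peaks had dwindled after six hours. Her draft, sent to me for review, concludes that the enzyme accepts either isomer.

Scoring substrates by their disappearance is customary, but it fails if epimerase slips through the filter, because consuming one isomer then depletes both. The conclusion needs to rest on products. She should resolve the acetylated epimers against standards, since finding only one would suggest indirect draining. She should also add fresh L isomer to the filtrate and monitor epimerisation for six hours without transferase. Any activity calls for another removal method and a retest. Each isomer counts as accepted once it gives its own product in a reaction shown to be free of interconversion.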